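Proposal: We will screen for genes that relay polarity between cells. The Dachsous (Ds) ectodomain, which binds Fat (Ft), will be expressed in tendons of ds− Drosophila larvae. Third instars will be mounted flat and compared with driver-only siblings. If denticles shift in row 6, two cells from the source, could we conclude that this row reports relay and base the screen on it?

Review: The reference animals lack the entire added protein, whereas your claim concerns just its binding to one partner. A control made by omission cannot show what else the omitted material does. Cytometrists meet this when mast cells bind antibodies regardless of specificity: against a tube lacking those antibodies, they seem to carry markers they don't have.

Your siblings are that tube. Any unrelated consequence of overexpression would read as relay, and you could spend the screen finding modifiers of a side effect.

So the conclusion would not follow. For unexplained reasons, distant rows can shift even in ft− larvae, where Ds–Ft bridges cannot form. Please add ft− animals with the same driver and transgene, plus their own driver-only baseline. Score all four genotypes blind, starting with five larvae each. Adopt row 6 only if its shift toward the tendon in ds− exceeds the shift in ft−, and the intervening row 5 responds too.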